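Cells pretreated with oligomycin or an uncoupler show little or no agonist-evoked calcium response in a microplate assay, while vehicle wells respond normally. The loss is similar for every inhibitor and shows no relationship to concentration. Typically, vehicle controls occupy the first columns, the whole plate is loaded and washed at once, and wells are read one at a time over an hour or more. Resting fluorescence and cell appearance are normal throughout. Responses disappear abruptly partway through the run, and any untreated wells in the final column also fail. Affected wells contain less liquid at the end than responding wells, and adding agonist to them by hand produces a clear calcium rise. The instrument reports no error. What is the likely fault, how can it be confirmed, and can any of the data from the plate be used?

The injector most likely stopped delivering agonist, given the low volumes, failed final controls and successful manual additions.

1. Check whether the reservoir ran dry or its inlet became exposed. Compare the loaded volume, minus priming and dead volume, with the amount dispensed before failure. Load 20% more than the total requirement next time.
2. If plenty remains, look for air, a loose fitting or a blocked tip, then clean and reprime.

Confirm by repeating the run with dye in an empty plate, before and after the fix.

Wells preceding the failure are usable only with verified volumes and comparably timed controls. Exclude all later responses, which say nothing about inhibition. Repeat with vehicles spread across the plate and pretreatments staggered to equalise exposure.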